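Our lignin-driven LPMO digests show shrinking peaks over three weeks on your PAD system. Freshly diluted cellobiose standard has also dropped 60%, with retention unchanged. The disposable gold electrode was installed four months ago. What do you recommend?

Replace the disposable gold electrode. These typically last weeks, so four months is well beyond normal service. A 60% loss with fresh cellobiose and unchanged retention points to detection rather than your digests or column.

1. Fit a new electrode and gasket, wearing gloves and keeping the contacts dry. Do not polish the old one, as its gold is only a thin film.
2. Confirm that the four-potential carbohydrate waveform is selected, start the flow before turning on the cell, and allow about an hour for the baseline to settle.
3. Inject cellobiose three times. Stable areas near your earlier values confirm the diagnosis.
4. If the response stays low, check the Ag/AgCl reference and replace it if it fails calibration or is over about six months old. A drifting reference can also shorten the gold electrode's life.
5. If both electrodes are good, check for injector leaks, syringe bubbles or a partly blocked needle.

Once the response recovers, recalibrate and rerun retained digests from those three weeks. Avoid applying one correction factor, because the loss varied over time and may differ between sugars. Filter future digests and bracket them with a cellobiose standard to catch drift early.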